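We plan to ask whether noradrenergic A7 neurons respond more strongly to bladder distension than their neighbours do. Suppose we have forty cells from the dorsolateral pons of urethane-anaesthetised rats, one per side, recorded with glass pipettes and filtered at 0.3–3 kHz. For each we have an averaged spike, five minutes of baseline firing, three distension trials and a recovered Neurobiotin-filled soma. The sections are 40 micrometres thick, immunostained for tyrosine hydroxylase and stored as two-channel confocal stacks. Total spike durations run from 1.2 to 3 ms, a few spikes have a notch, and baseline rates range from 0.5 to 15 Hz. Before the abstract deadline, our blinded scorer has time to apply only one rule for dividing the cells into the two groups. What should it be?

Each of these forty cells has a waveform, a baseline rate, a distension response and a filled soma in stained tissue. The grouping has to capture transmitter identity, and I can exclude the distension response immediately because using it would make the comparison circular.

Broad, notched spikes and slow firing are tempting because they are quick to score and associated with noradrenergic neurons. However, duration and notching depend on pipette position and filtering, and neighbouring cells can have broad spikes too. Baseline rate varies with anaesthetic state and affects how large a response looks, so sorting on it could manufacture a difference. Neither range given establishes two separate populations.

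The stacks offer more direct evidence. Tyrosine hydroxylase also marks dopaminergic and adrenergic neurons, but their main cell groups lie elsewhere, so a positive soma in the A7 region is very probably noradrenergic. Stained fibres crossing a negative cell could mislead in a projection, but individual optical sections should distinguish them from cytoplasm. Bleed-through from a bright fill is possible, although ordinary confocal channel separation should keep it small.

Antibody penetration concerns me slightly more, because a soma deep in a 40 micrometre section could look falsely negative. That thickness usually stains adequately, though, and nearby positive cells or processes provide a reference within the same image. I see no reason there to prefer an indirect electrical signature.

I would have the scorer call a cell noradrenergic if its Neurobiotin-filled soma shows cytoplasmic tyrosine hydroxylase staining clearly above local background in single optical planes, and assign it to the neighbour group otherwise. My one precaution is to make that judgement against tissue at the same depth, so that fading through the section is allowed for. I am confident this is the best single rule available, even if a faintly stained cell or two ends up misassigned.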